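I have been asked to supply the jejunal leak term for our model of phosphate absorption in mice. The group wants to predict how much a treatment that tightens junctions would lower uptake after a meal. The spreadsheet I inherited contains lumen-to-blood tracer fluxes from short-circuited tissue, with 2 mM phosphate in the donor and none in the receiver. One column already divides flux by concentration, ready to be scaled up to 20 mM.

That column is a leak coefficient only if the phosphate went between cells, and I cannot tell that from one direction. NaPi-IIb saturates well below 2 mM, but its capped output could still exceed diffusion. Scaling to 20 mM would multiply that fixed contribution by ten and credit it all to the junctions. If half the measured flux is active, my leak term will be double the truth, and I will oversell the treatment.

Here is what I need to do.

1. I will measure absorptive flux, Jab, alongside reverse flux, Jba, in neighboring pieces at zero voltage. For Jba, both the tracer and the 2 mM phosphate move to the blood side, facing a phosphate-free receiver.

2. If Jab is higher, I will take Jab − Jba as active flux and Jba/C as the passive coefficient P, with C the donor concentration. This is the correction the prediction depends on most.

3. With Km near 0.05 mM, that difference approximates Vmax. The model becomes Jab = Vmax·C/(Km + C) + P·C, and tightening junctions changes only P.

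4. I will recheck P at a concentration of at least nine times Vmax/P, where the active share falls below about 10%. Around 70 mM is a starting point, in pH 6 Ringer to limit precipitation. I want a narrow confidence interval around one for Jab/Jba, and matching pH across the runs I compare.

5. For an independent estimate, I will perfuse low-NaCl and then high-phosphate solution on each side in turn, correct the voltages for liquid junction potentials, and convert Goldman–Hodgkin–Katz permeability ratios to absolute values using tissue resistance.

6. I will confirm that I can detect active transport by checking that ileum exceeds jejunum at 0.1 mM.

Secretion or damaged edges could still inflate P, and symmetry at 70 mM does not give the passive share in a living mouse. For now, I am relabeling the column "apparent total permeability."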